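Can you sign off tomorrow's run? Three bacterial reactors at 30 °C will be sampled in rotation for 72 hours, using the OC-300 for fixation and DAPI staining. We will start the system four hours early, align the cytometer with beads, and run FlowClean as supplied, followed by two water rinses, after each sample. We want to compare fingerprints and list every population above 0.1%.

Each sample will incubate in a space just vacated by a concentrated cleaner, and before that by a different sample. Shared equipment can pass on a little of both, with one altering cells and the other adding them.

Here, undiluted FlowClean can warp the fingerprints, probably through residue, while removing cells little better than water. You could report false community changes and assign one reactor's populations to the next.

Make two changes first. Dilute the cleaner to 1%, using 5 mL plus 495 mL of ultrapure water, since even 10% can distort patterns. Wash the complete sample path, retain both rinses, and check a fixed reference against manual staining. Then abandon the blanket 0.1% cutoff, because roughly 1–4% carryover will remain. Measure yours with about ten sample and blank pairs, and flag any population present at only a few percent of its concentration in the preceding sample.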